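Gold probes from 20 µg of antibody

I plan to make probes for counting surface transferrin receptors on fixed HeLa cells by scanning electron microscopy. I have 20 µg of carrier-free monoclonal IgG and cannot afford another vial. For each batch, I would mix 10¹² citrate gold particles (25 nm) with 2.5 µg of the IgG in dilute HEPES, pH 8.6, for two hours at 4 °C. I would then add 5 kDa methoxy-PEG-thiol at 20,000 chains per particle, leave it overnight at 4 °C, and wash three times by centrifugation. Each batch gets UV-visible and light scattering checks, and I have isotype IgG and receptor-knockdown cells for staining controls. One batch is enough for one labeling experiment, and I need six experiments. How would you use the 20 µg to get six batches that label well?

Your 2.5 µg of IgG is about 10¹³ molecules, or ten per particle, which is a reasonable partial coat for 25 nm gold. Six batches take 15 µg, leaving 5 µg for development. Carrier protein cannot compete for the surface because there is none, and dilute buffer at pH 8.6 suits adsorption of many IgGs.

The step that worries me is the PEG. Each particle has about 2,000 nm² of surface, so you are offering ten chains per square nanometer, several times what can fit. Thiols bind gold strongly, while your antibody is only passively adsorbed. Overnight, that excess could displace much of the IgG as well as fill the gaps, though results on such displacement differ between labs. A dense layer of 5 kDa PEG is also roughly as thick as an antibody is long, so it could bury the binding sites of molecules that remain lying flat. I can't predict the loss for your clone, but I consider the risk substantial.

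Your physical checks would probably miss this, since gold coated only in PEG gives a sharp plasmon peak, a larger diameter and excellent stability. Isotype and knockdown controls would look clean too. You would simply see few particles on normal HeLa cells, and might take that for a low receptor count.

Using less PEG for less time might work, but finding the right conditions costs antibody, as does developing a covalent coupling. Fixed cells don't require a PEG coat anyway. Albumin normally stabilizes immunogold well and is much less likely to strip or mask the IgG.

I would therefore replace the PEG-thiol with IgG-free BSA, blocking at about 1% for 30 minutes and keeping BSA in the washes. Make one 2.5 µg pilot and require clear labeling of normal cells over your knockdown and isotype controls. Alongside it, spend about 0.5 µg on indirect immunofluorescence of identically fixed, unpermeabilized cells, so that you can tell a damaged epitope from a bad probe. Once the pilot passes, make the six batches fresh as needed, leaving 2 µg in reserve.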